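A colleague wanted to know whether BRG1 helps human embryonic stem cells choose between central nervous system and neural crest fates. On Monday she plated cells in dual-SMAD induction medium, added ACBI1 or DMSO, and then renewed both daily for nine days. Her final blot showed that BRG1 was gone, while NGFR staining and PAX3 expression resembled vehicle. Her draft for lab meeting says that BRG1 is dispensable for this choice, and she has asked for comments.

Day 9 markers record a decision that can be shaped in the first hours of induction. When compound and cue arrive together, cells begin responding while they still have BRG1. Residual protein or slowly changing chromatin could then preserve the normal fate, though which matters is unresolved. Her final blot cannot exclude either, so this may be a false negative.

She should repeat with 0.5 µM ACBI1 added in pluripotency medium on Sunday, 24 hours before induction, and maintained through day 9 beside matched DMSO. Spare wells on Monday should show BRG1 loss with OCT4 and NANOG retained.

To locate the sensitive period, she should start other wells on days 0, 1, 2 and 3 and treat to the end. Separately, she should wash pretreated wells on each of those days and verify BRG1 recovery. On days 6 and 9, she should count NGFR-positive cells lacking SOX2 and PAX6, and measure PAX3 and MSX1.

These timings rest on one line and protocol. Any effect also needs confirmation by SMARCA4 knockdown, because ACBI1 degrades SMARCA2 and PBRM1 too.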